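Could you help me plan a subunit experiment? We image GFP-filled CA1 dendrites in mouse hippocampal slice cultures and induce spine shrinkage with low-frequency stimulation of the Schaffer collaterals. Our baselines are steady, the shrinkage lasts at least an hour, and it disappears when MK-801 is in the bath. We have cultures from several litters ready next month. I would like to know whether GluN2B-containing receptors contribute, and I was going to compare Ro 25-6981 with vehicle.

Go ahead with Ro 25-6981. It misleads when agonist binding drives shrinkage without ion flow, as happens with bath NMDA in acute juvenile slices. That kind of shrinkage survives both allosteric inhibitors and pore blockers, so it calls for a glutamate-site competitor such as conantokin-G. Yours disappears in MK-801, which points to a requirement for ion flow. A drug that reduces current through GluN2B receptors therefore suits your question.

1. Assign sister cultures from each mouse to vehicle or 1 µM Ro 25-6981. Begin with eight or nine mice, and adjust that number for the variance you already see.
2. Allow at least 30 minutes for the drug to act, and keep it in the bath throughout. Deliver the same test pulses to both groups, since inhibition develops with receptor activity.
3. Collect stacks every 4 minutes over a 30-minute baseline, following about 15 spines on several dendritic segments.
4. Deliver your usual stimulation and image for another hour.
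5. With the treatment labels hidden, measure each spine's integrated fluorescence, subtract background and correct for overall brightness changes. Divide this value, F, by its baseline mean, F₀. Discard experiments whose fitted baseline drifts more than 7%.
6. Average F/F₀ at 50–60 minutes for each mouse and treatment, and make a paired comparison across mice.
7. In spare cultures, record isolated NMDA receptor responses to confirm that your drug stock reduces them.

If the treated spines shrink less, you can conclude that GluN2B-containing receptors contribute. If they shrink normally despite an active drug, report that the Ro-sensitive share of the current is not required. Keep that wording, because receptors containing both GluN2A and GluN2B are only partly inhibited and the remaining current may be enough.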